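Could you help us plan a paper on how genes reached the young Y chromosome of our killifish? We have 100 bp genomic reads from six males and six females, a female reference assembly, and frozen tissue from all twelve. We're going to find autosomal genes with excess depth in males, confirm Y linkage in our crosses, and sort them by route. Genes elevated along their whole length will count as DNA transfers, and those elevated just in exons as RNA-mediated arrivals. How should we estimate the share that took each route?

Your estimate depends most on whether the exon-only genes really lack introns. With short reads, complete duplicates can look like retrocopies, so your sorting rule could credit DNA transfers to the RNA route. Establish each structure before you count.

1. Find candidates from coverage as planned. Divide each fish's depth by its genome-wide mean and calculate the male-to-female ratio R, treating exons and introns separately. For a single-copy diploid locus, estimate extra copies as 2R − 2. Where female scaled coverage is below 1, use twice the male scaled coverage. Requiring R of at least 3 screens out simple duplications but loses genes with fewer than four extra copies, so skip that filter if you want single arrivals counted.

2. Obtain long reads from males and females you have already sequenced. Individuals might differ in their mixture of copy types, so both read types should come from the same fish. The females will reveal duplicates on other chromosomes.

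3. Align the long reads with NGM-LR or BLASR, and compare scaled intron coverage between the sexes. This is where an apparent retrocopy may prove to have introns.

4. Align them separately with the splice-aware aligner GMAP, and look for direct exon joins. Standard genomic alignment can miss true retrocopies, which would push your tally the other way. Expect GMAP to leave most ordinary genomic reads unmapped, and retain the alignment from step 3.

5. Classify each gene using both alignments. Male excess across exons and introns indicates intron-containing copies and supports DNA transfer. Excess confined to directly joined exons indicates retrocopies. Intron excess alongside direct joins indicates a mixture.

Finally, list any unresolved genes as having amplified exons, with no route assigned. Calculate your shares from the resolved, Y-linked genes, giving mixtures their own category.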